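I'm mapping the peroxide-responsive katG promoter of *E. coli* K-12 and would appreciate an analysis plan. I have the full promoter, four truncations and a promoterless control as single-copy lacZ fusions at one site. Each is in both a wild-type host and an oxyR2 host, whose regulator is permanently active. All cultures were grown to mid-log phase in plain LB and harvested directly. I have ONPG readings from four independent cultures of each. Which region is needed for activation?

With stress promoters, I first check how activation was achieved. Added oxidants can inactivate β-galactosidase and make induction look smaller than it is, in which case you need transcript measurements and tests of the reporter. You activated OxyR by mutation and harvested from plain LB, so there was no such treatment. The standard activity comparison is appropriate.

1. Confirm that the absorbances were within the instrument's linear range and that reactions were stopped while colour was still accumulating steadily. Repeat any saturated reaction with less culture.
2. Calculate Miller units as 1000 × (A420 − 1.75 × A550) / (t × v × OD600). Here t is reaction time in minutes, and v is the culture volume assayed in millilitres.
3. Subtract the mean promoterless value for the matching host. Flag any construct that is indistinguishable from background, because a denominator near zero gives a meaningless ratio.
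4. For each construct, divide activity in the oxyR2 host by activity in the wild type. This is its fold activation. Show both underlying activities too, since a change in basal expression also moves the ratio.
5. Analyse the logarithms of the corrected activities, with construct, host and their interaction as factors. The interaction tests whether truncation changes fold activation. Count each independent culture as one replicate, and compare each truncation with the full promoter, adjusting for the four comparisons.
6. Arrange the constructs by length and plot fold activation with confidence intervals. Find the shortest one that retains activation and the next one, which loses it. The interval between their endpoints contains DNA needed for the response.

A truncation that keeps basal activity but loses activation is your clearest evidence for a regulatory element. One that falls to background in both hosts may simply have lost part of the core promoter.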